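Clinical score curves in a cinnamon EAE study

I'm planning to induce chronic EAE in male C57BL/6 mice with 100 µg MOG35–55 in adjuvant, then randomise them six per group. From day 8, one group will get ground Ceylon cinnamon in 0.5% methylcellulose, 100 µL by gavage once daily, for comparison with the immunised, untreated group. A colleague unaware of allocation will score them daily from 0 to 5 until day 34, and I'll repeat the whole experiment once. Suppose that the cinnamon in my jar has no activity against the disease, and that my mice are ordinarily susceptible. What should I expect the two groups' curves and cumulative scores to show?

Besides cinnamon, the treated mice receive methylcellulose and daily restraint and gavage. These do not cancel against an untreated group, so either could in principle imitate a benefit.

The methylcellulose amounts to 0.5 mg a day of an essentially unabsorbed, poorly fermented polymer, which is tiny beside the fibre in chow. Stress deserves more thought, because corticosterone can suppress EAE. However, substantial suppression is associated with prolonged restraint, whereas competent gavage takes seconds and starts here on day 8, when priming is well advanced. Both groups also experience adjuvant inflammation and daily scoring. A convincing false benefit would require a sustained fall of roughly half a point to a point, which is unlikely given that vehicle-gavaged mice ordinarily develop full disease.

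The curves should therefore largely overlap, with onset at roughly days 10–14, a peak near score 3 around days 16–22, and persistent deficits through day 34. Cumulative scores should be similar, roughly 40–60 per mouse, depending on induction strength. With six mice per group, modest gaps can arise in either direction, but no reproducible benefit is expected. Gavaging controls with vehicle would tighten the comparison without changing that prediction.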